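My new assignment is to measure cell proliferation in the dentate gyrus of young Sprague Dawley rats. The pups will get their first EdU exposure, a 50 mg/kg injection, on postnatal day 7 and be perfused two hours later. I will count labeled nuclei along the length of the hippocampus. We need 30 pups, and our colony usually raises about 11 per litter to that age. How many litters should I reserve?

Seeing EdU at 50 mg/kg next to a litter estimate makes me check who gets injected. In pregnant Sprague Dawley rats, anything over 25 mg/kg brings smaller litters at birth. If this were embryonic birth dating, I would give the dam 25 mg/kg once and tune the staining before considering more.

Here, though, the first exposure comes a week after delivery. The pregnancies are untreated, and the number of pups is settled before I open the vial. Our colony figure is the right one to use, especially since it already counts pups that reach day 7. With perfusion two hours after injection, there is no long survival period to budget for either.

The arithmetic is the ordinary kind. Thirty divided by 11 rounds up to three litters, giving about 33 pups. I'll weigh each pup for dosing, record its litter and stagger the injections so that every animal gets the same two hours.

I'll reserve three litters, with our customary backup for a failed mating, and keep the dose as planned.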